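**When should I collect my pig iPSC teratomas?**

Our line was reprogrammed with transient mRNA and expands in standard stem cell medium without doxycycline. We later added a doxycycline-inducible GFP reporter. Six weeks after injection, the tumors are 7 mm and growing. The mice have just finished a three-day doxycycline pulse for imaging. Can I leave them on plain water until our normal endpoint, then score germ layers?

Yes, use your normal endpoint. Stopping doxycycline threatens a graft when the drug drives reprogramming factors that the cells need for self-renewal. In that case, you would grow the tumor under induction and collect about a week after stopping. Your drug controls only GFP, and your cells expand without it, so ending the pulse removes no growth support.

Carry on monitoring within humane limits, then perform routine histology and lineage staining. Confirm donor origin with a pig-specific marker, since the GFP will fade.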